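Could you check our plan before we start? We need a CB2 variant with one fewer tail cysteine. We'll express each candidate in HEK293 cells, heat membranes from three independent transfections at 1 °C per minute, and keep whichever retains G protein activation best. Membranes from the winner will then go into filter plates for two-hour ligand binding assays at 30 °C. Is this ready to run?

One lucky transfection could pick your winner, but three independent preparations guard against that. With any screen, I also ask whether candidates are judged in the surroundings where they will work, because a move can change which contacts hold a protein together.

For CB2, the risky move is into detergent. A mutant lacking the palmitoylated cysteine can seem sound in membranes and prove fragile once purified, while an apparently weaker mutant holds up. Your filter plates, however, receive membranes. The receptor stays in the bilayer where you tested it, so the membrane ranking is the one you need.

Go ahead as written. Divide each background-subtracted activity by its unheated value, compare the melting curves, and take the most stable functional variant into your binding assays.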